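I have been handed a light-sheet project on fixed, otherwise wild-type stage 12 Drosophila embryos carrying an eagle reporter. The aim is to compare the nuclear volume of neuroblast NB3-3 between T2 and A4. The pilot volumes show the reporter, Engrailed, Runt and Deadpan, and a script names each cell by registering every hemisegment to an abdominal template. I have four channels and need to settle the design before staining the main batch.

The template worries me most. An abdominal hemisegment has the four classical Eagle-positive cells, but a thoracic one has five. The extra cell, provisionally NB3-4, occupies row three, column three, and thoracic NB3-3 lies one place further laterally. Registration would have me comparing NB3-4 in T2 with NB3-3 in A4.

Eagle, Engrailed and Runt cannot tell those neighbours apart, so I need Msh, also called Drop. Here is my plan.

1. I will replace Runt with Msh, keeping the reporter, Engrailed and Deadpan. Deadpan will separate neuroblasts from their progeny.
2. I will set aside the posterior, Engrailed-positive NB6-4 and NB7-3, noting that my abdominal total includes NB6-4 although it is a glioblast there.
3. That should leave three reporter-positive neuroblasts in T2 and two in A4. The one without Msh is NB3-3, and that is the nucleus I will measure.
4. I will label its Msh-positive medial neighbour in T2 as NB3-4, and the Msh-positive cell anterolateral to it as NB2-4.
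5. In sibling embryos, I will confirm NB3-3 with Ems antibody and NB3-4 with Eyeless, which NB3-3 lacks.
6. I will use each embryo's abdomen as its control. No neuroblast medial to NB3-3 should carry both the reporter and Msh there.

The script must also accept five thoracic cells. Where it finds four, I will look for a missed nucleus or two merged ones.

Staging matters, because delamination must be complete, and thoracic NB7-3 and NB6-4 die around stages 13 to 15. I should not carry these expectations into gnathal segments, terminal segments or Hox mutants.

The evidence for the fifth cell is still limited, so I will hand-score some volumes to learn how often all five are detectable. Since other maps use the name NB3-4 differently, my table will list markers beside every name.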